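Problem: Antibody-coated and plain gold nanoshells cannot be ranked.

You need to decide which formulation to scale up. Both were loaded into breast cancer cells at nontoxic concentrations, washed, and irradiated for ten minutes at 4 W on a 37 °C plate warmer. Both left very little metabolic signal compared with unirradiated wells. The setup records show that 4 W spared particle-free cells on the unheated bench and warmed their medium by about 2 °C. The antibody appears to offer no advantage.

The 4 W setting was cleared on an unheated bench, but the formulations were compared at 37 °C. That change can lower the power cells tolerate by a factor of about three to five. The beam may be killing cells whichever particles they carry, which would hide any benefit of targeting. A thermal dose calculated for 39 °C cannot exclude this, because the illuminated cells may be hotter than the bulk medium.

Postpone the scale-up decision and do the following.

1. Expose particle-free cells on the warmer to 0, 0.4, 0.8, 1.2, 1.6 and 2 W, keeping the assay's plate, volume and timing.
2. After 24 hours, divide blank-corrected signal by that of equally warmed, unirradiated wells. Count cells and stain for death too.
3. Select a power below the first decline that preserves at least 90% viability across three experiments. The threshold depends on your apparatus.
4. Repeat the comparison there, with untreated, laser-only, particle-only and combined wells.

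Rank the formulations only once the loss is confined to the combined wells.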